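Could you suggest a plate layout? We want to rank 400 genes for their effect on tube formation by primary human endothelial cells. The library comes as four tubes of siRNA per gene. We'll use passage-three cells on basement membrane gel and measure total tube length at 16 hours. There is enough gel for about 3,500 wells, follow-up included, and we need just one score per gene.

You have several imperfect probes of each target, an expensive measurement, and no need to know what each probe does alone. In such cases the stubborn error is each probe's own unintended activity. Measuring again leaves it intact, whereas adding different probes reduces it, whether you combine their readings or perhaps the probes themselves.

Giving every tube its own well, twice, would take 3,200 wells. You would have a list contaminated by off-target hits and little gel left to sort them out.

Pools of four can give rankings at least as reproducible as averaged singles, probably because each sequence is diluted while all attack one transcript. That comes from one product in HeLa, and other work favours singles, so test it in your cells. Run about 50 genes in duplicate both ways, and correlate each format with averaged siRNAs from a second supplier. Expect low correlations, and only a large difference to be detectable.

If singles show no clear advantage, mix the four equally at the total dose you'd use for one. Two independent replicates take 800 wells. Rank by mean plate-normalized score, then devote the leftover gel to new sequences for the strongest genes.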